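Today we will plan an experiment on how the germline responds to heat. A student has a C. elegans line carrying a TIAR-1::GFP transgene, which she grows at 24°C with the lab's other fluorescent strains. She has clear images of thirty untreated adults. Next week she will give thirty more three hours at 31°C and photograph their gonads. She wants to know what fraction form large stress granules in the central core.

Notice that her worms grow at 24°C. That habit limits transgene silencing, but it nearly abolishes large heat-induced core granules. She should expect them in under a tenth of her animals, although most worms raised at 20°C form them. Oocyte granules and a heat-shock reporter would still respond, so neither would warn her. She should raise every group at 20°C from hatching, switching to endogenously tagged TIAR-1 if her transgene fades. The evidence comes from one laboratory, and she can check it by heating worms from both rearing temperatures together.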